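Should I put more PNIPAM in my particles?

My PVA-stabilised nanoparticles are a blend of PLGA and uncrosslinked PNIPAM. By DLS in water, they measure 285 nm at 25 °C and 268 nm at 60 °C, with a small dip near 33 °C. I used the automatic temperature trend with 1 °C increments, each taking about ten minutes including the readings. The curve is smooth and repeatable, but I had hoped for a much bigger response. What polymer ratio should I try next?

One degree every ten minutes is only 0.1 °C/min. With uncrosslinked PNIPAM, slower passage through the transition leaves larger hot particles, and waiting in water does not erase the difference. Your programme could be concealing a reduction of as much as half, so test this batch again before reformulating.

At the same concentration, take five readings at 25 °C. Go straight to 60 °C at about 10 °C/min or faster, noting the rate the sample really achieves. Let it settle for about 30 seconds and take five more. Cool, check that the starting distribution comes back, and do three to five cycles.

Quote 100 × (1 − hot diameter/cold diameter) together with the rate, weighting, medium and time since heating. Use a separate stepped run only to locate the transition.

If you move to PBS or saline, read promptly and include a water control, because aggregation there can continue for hours. Some PVA-poor blends barely respond even to a jump, so if yours still stays flat, that is the time to revisit the recipe.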